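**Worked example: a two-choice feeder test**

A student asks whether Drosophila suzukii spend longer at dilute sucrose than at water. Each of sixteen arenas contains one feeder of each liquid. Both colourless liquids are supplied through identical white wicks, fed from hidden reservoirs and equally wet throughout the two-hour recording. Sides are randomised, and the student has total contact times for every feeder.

The identical wet wicks settle the choice of control. Water can set too low a baseline when bait forms a lasting, raised droplet that flies would investigate even without food, and such assays need a plain agar blank. Here both choices already present the same moist object, differing only in sucrose, so water is the right control.

Subtract water contact time from sucrose contact time within each arena. Apply a paired test and report the mean difference with its confidence interval. A reliably positive difference shows that sucrose increases contact, without establishing attraction from a distance.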